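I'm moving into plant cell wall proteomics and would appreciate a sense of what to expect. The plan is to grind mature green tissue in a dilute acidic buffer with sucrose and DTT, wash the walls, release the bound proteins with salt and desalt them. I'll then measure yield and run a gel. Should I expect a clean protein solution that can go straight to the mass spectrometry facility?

You may get one, but DTT doesn't guarantee it. Tips of five-week-old Marchantia thalli, handled at pH 4.6, give wall extracts ranging from dark brown to almost black in its presence. The color also comes through a 10DG desalting column. Whether your plant does likewise is something to find out with a few grams of your oldest tissue.

A pale extract with good protein means you can carry on unchanged. A dark one means going back to the grinding step with new tissue. What works for those Marchantia tips is a mixture of 10 mM TCEP, 20 mM DTT and the phenolic adsorbent PVPP, present from the outset. Their extracts then come out light brown and suitable for proteomics. TCEP is thought to help, though that hasn't been established.

Try the entire mixture next to DTT without TCEP, using duplicate grinds, identical timing and 1% PVPP in each. Check and match the pH once everything is added, as TCEP hydrochloride is acidic. Then scale up whichever version gives a pale extract, sufficient protein and well-defined bands.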